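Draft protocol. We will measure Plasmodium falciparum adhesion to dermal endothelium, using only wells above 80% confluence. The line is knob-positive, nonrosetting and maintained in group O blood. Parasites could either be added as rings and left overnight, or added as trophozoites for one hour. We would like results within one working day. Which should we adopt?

Comments. Sparse monolayers are the usual concern, but the confluence requirement deals with that.

Any binding count can also run low if something hides the recognition site. This possibly explains why an antibody to a protein's precursor can miss vesicles in fixed cells.

For rosetting parasites, attached red cells are the probable obstruction, and purification causes clumping. Hence the use of unpurified rings overnight, followed by an inverted gravity wash, which has a mixed record and needs checking in such lines. Your line gathers no red cells around itself, so the standard short assay applies.

1. Grow synchronised parasites to pigmented trophozoites.
2. Incubate them on the endothelium for one hour.
3. Wash, fix and stain as usual.
4. Count at least ten preselected fields and report bound infected cells per mm².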